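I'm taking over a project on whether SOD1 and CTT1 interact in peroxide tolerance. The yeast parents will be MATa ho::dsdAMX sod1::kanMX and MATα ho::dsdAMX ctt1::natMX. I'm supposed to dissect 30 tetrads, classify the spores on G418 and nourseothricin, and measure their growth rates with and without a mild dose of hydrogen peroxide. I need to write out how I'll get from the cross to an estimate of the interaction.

The obvious thing is to replica-plate the spores, read their genotypes from growth, and compare the four classes. That is the right approach here.

Seeing dsdAMX in the strain names reminds me that D-serine plates can misclassify progeny when they are used to follow a segregating deletion. But both my parents carry the same ho::dsdAMX allele, so every spore inherits it and nothing is scored on D-serine. The two genotypes I need come from antibiotic markers, for which plate scoring is reasonable.

1. I'll mate the parents, select diploids on medium containing both antibiotics, and sporulate them.
2. I'll dissect the 30 tetrads onto rich medium and let the colonies grow, allowing time for slow ones and noting any spores that fail.
3. I'll replica-plate onto G418 and nourseothricin, with the parents as the usual controls. Growth on G418 alone means the sod1 deletion, growth on nourseothricin alone means the ctt1 deletion, growth on both means the double mutant, and growth on neither means that both genes are intact.
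4. I'll record each spore's tetrad and genotype, note the 2:2 segregation as usual, and freeze stocks promptly.
5. I'll grow replicate cultures with and without peroxide, starting at the same density and randomising genotypes across wells. For each spore, tolerance will be the log of its mean treated growth rate divided by its mean untreated rate.
6. I'll code each deletion as 0 or 1 and fit tolerance = b0 + b1 × sod1 + b2 × ctt1 + b3 × sod1 × ctt1, treating each spore as one observation.

The coefficient b3 measures the departure from multiplicative effects on relative growth. A negative value means that the double mutant is more sensitive than the singles predict. I'll use the antibiotic plate calls as my final genotypes and report b3 with its 95% confidence interval.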